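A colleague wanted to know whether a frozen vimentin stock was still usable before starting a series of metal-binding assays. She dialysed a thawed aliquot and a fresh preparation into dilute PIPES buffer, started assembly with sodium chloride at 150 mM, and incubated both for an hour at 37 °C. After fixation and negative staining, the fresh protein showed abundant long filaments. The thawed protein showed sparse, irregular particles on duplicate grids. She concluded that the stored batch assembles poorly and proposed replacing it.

Her reading is reasonable, and she used the appropriate technique. Sparse, irregular material is deceptive when vimentin has been assembled with zinc, because the product may be thick bundles that the grids fail to show. Such reactions need to be set up on glass and observed optically without washing. Her assembly salt, however, was sodium chloride, and the metal assays had not begun. The expected product is the ordinary 10 nm filament, which her fresh sample shows that these grids retain well. A light microscope could show an empty field for good and bad batches alike.

She can complete the quality check in the normal way.

1. Thaw a second aliquot and dialyse it alongside fresh protein, to exclude an accident affecting one tube.
2. Measure both concentrations after dialysis and match them. Run a gel to look for degradation.
3. Repeat the hour at 37 °C in 150 mM NaCl, using the same buffer and salt stock for both.
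4. Fix both with glutaraldehyde, adsorb them to freshly glow-discharged grids for equal times, and wash and stain them identically.
5. Examine several well-stained squares on each grid, recording representative fields. A usable batch should give many long filaments of even width.
6. For a bulk measurement, centrifuge unfixed reactions for half an hour at 100,000 × g and compare the soluble and pelleted protein by electrophoresis. Include samples without added salt. Protein that stays soluble in NaCl has failed to polymerize, while heavy pelleting without salt points to aggregation in the stock.

If the second aliquot also fails while the fresh protein forms filaments, she should replace the batch as proposed. The electron micrographs are sound evidence for that decision.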